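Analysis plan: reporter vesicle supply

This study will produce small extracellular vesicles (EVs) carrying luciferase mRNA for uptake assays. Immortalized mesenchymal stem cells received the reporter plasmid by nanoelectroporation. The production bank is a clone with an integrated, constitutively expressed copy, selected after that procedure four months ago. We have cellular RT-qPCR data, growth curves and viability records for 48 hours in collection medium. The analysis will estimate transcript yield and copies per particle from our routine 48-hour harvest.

We will use the routine single harvest. Early, closely spaced collections are needed when cells have just been porated. In that setting, EV mRNA can peak at around 8 hours and fall while expression and secretion remain high, apparently because loading follows a temporary response to the pulses. Our cells were porated four months ago and express an integrated gene. That response is long over, so there is no post-pulse peak to capture.

1. Seed three independent cultures at the same density, with matched parental cultures as negative controls. Incubate cell-free medium alongside them to measure background particles.
2. At the usual confluence, wash the cells and add collection medium. Harvest after 48 hours, recording volume, viable cell number and viability. Exclude cultures that fail the laboratory's existing viability limit, since dying cells shed debris and RNA.
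3. Clear cells and debris, concentrate the medium, and isolate small EVs by size exclusion. Pool the same column fractions for every sample.
4. Measure particle concentration, subtract the medium background, and multiply by preparation volume to obtain total particles, N.
5. Extract RNA from a known share of each preparation and treat it with DNase. Quantify luciferase transcript against a synthetic mRNA standard curve, with controls lacking reverse transcriptase. Scale to the whole preparation to obtain total copies, M.
6. Report M per million viable cells as yield and M/N as average loading. Show each culture's value with the mean and standard deviation, averaging technical replicates first.
7. Confirm that the transcript is full length and that recipient cells make new luciferase. Include a translation inhibitor control to distinguish new protein from enzyme carried in the EVs.

Batches that pass these checks will be used in the uptake assays, with doses calculated from their measured copy numbers.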